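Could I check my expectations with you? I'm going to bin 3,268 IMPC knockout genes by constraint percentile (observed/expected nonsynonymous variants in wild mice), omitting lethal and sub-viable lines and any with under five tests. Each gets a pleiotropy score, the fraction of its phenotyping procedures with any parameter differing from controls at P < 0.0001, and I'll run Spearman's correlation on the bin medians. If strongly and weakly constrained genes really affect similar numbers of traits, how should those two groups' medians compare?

The score counts each procedure once, so related parameters within a procedure are already collapsed, and dividing by procedures performed largely handles unequal testing. Some overlap remains, since one change in body size could register in several procedures. To separate the medians, however, that overlap would have to be systematically greater at one end of the constraint range, adding roughly one positive procedure to a substantial share of those genes. Nothing described suggests this. Overlap shared by both groups raises both scores without creating a correlation.

Chance hits are smaller still. A few hundred parameters at P < 0.0001 give roughly 0.03 false positives per line at the nominal rate, regardless of constraint.

The scores are also coarse. With roughly 15 procedures, one hit is worth about 0.07, so bin medians may tie or jump by a step, but with no preferred direction.

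If the groups truly affect similar numbers of traits, their medians should therefore be about equal, and Spearman's coefficient should be near zero if the intermediate bins behave likewise. That conclusion applies to detectable phenotypes among viable knockouts, since lethal and sub-viable lines were excluded.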